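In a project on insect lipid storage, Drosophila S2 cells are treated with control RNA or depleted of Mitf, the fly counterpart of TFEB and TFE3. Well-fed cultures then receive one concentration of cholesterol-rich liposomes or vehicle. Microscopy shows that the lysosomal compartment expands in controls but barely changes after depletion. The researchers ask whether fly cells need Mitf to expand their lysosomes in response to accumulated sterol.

Consider what lies between the pipette and the image. Sterol enters from the medium, and some later leaves, so load equals cumulative entry minus cumulative loss. Expansion then depends on that load and on time. For condition g, concentration C and duration t:

Expansion = f(g, L, t), where L = h(g, C, t).

Because g appears twice, fixing C cannot reveal which function Mitf affects. If L is near zero, even fully responsive cells will look protected. This is plausible because mouse fibroblasts without TFEB and TFE3 can, while fed, accumulate less dextran and no detectable added cholesterol from liposomes. Support is thin and other laboratories' findings are mixed, so it needs checking in S2 cells.

Isolating f requires holding L and t constant, which means letting C differ.

1. Map h with a grid of concentrations and times, including matched vehicle and higher doses for depleted cells.
2. Assay washed cells, calculating L = treated cholesterol per milligram of protein − vehicle cholesterol per milligram of protein. Early samples best reflect entry. Verify lysosomal arrival with labeled cargo. Everything else rests on this direct measurement, which receptor expression cannot replace.
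3. Assess fluid uptake with a brief pulse of dextran carrying a pH-insensitive label. Common imaging settings must leave controls unsaturated and depleted cells above background.
4. Read off concentrations that give both conditions several identical loads at one duration. Test vehicle toxicity at each, and retain an equal-concentration pair to show Mitf's total effect.
5. Measure L again with expansion, and fit expansion = condition + load + condition × load over the shared range. A single curve suggests that Mitf acts through delivery. Two curves support an additional role inside the cell.
6. If there is no shared range, f cannot be compared. Report that, then try another carrier or deplete Mitf acutely after loading.
7. Test controls for Mitf nuclear entry and target induction, without which mediation is less convincing. Restoring Mitf is insufficient evidence, since that could repair h alone.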